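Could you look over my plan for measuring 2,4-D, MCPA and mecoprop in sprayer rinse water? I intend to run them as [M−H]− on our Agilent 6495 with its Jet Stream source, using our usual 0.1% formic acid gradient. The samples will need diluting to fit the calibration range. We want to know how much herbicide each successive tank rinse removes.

A hasty review would predict a large signal loss from formic acid, which would be wrong for these compounds. That loss concerns sartans in positive mode, most of which respond about ten times more strongly with 1 mM ammonium fluoride on at least one Jet Stream 6495. Your analytes are phenoxy acids in negative mode, where the additives differ by only about 20–40%, and fluoride is not necessarily the better one. Since you are diluting the samples, you already have signal to spare. Calibrate as usual and run the rinses with 0.1% formic acid.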